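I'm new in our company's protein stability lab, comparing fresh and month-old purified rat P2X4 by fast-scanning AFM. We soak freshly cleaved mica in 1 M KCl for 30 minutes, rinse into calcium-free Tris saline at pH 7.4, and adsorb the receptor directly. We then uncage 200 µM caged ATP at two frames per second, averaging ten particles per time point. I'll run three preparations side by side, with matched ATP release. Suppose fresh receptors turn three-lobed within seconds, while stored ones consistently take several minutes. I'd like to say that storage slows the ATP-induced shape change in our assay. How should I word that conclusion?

Our receptor first spends a month in a tube, where some may aggregate, unfold or stick to the wall. Only what remains available, adsorbs to mica and looks like a receptor gets counted. We could therefore miss the worst damage, but losing those molecules wouldn't readily invent a delay among the rest. It just means that we're describing the particles we imaged.

Next it lands on potassium-treated mica. Contact with a surface can restrain a protein, and stored receptors might sit or stick differently. However, both samples get the same mica treatment and buffer, so even that difference would be a consequence of storage. It would matter for a claim about gating in a membrane, whereas ours is already limited to this assay. The calcium-free conditions are likewise shared.

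Then we release ATP. Weaker uncaging could mimic a sluggish receptor, but release is matched. A blunt tip could hide the lobes, though it is unlikely to single out stored samples across three side-by-side preparations and then resolve them minutes later each time. Two frames per second limits how precisely we time the fresh response, yet easily separates seconds from minutes.

Last, we average ten particles. A slowly emerging three-lobed average could mean that each receptor changes gradually, or that individuals switch abruptly after different waits. We should therefore describe the time until the shape appears, which holds in both cases. Our replicates are the three preparations, and a consistent gap this large is unlikely to come from sampling ten particles.

If the results come out that way, we can say it with good confidence: "In our fast-scanning AFM assay, one month of storage slowed the ATP-induced shape change of mica-adsorbed rat P2X4. With matched ATP release in calcium-free buffer, the three-lobed form appeared in particle averages within seconds for fresh receptor and after several minutes for stored receptor (three preparations)."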